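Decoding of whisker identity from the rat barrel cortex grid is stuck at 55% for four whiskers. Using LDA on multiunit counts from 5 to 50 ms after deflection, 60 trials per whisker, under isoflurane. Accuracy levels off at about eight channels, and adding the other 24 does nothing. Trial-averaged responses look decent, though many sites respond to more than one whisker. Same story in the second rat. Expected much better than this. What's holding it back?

My best bet is shared variability from the isoflurane. Cortex drifts between active and silent states, scaling responses everywhere together, so averages look fine while extra channels repeat the same noise. Check whether errors cluster in trials with low summed counts, or follow bursts or suppression in the prestimulus LFP. If so, try normalising each trial by its population total.

Next I'd suspect the window. The earliest spikes are the most whisker-specific, and by 50 ms activity has spread into neighbouring barrels. Try 5 to 15 or 20 ms, which is the quickest test of all. Use square-rooted counts and cross-validated shrinkage LDA too, since with 60 trials per whisker a noisy covariance estimate can cancel the benefit of extra channels.

If neither helps, map each site's shortest-latency whisker and inspect the confusion matrix. A whisker with no territory suggests the grid misses its barrel. One consistently confused pair could mean the stimulator moves both, so watch it under the microscope.

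For the next rat, map the barrels before placing the grid, use smaller deflections at least a second apart, and keep isoflurane as low as adequate anaesthesia allows, often around 1%. If burst suppression persists, discuss an isoflurane-sparing sedative with your vet, or urethane for terminal experiments.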